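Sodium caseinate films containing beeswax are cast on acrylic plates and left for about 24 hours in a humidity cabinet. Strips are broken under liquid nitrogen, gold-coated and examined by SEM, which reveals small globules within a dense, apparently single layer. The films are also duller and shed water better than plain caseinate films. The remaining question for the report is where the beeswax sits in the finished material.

An electron micrograph of a gilded fracture conveys shape far better than composition. It follows that neighboring wax-rich and caseinate-rich regions can appear as one layer if they break similarly.

Now write the balance: total wax = interior wax + air-side wax + plate-side wax. Visible globules establish that the first term exceeds zero. They leave the other two unknown, and a day of drying allows time for both to grow. Dullness and water repellency cannot supply those terms, because roughness also influences them.

We therefore need to mark the wax and inspect each location. Color the beeswax with Sudan III before homogenizing, and cast identically. Compare sections with plain caseinate under differential interference contrast at around 200×. Next, examine each face by SEM at 1000–2500×, sampling several places because deposits may be patchy.

Stained margins around a globule-bearing interior mean a partly stratified film. Stain throughout, with surfaces that agree, means a dispersed one. Evidence for overlooked layers is narrow and qualitative, so let these observations decide for this formulation.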